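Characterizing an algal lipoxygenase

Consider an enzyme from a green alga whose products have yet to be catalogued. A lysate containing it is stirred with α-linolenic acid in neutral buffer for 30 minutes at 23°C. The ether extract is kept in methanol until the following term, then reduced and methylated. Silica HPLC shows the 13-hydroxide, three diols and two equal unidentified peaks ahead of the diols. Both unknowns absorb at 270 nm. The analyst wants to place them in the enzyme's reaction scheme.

Before assigning new peaks to an enzyme, test whether the solvent made them. The seconds-long life of leukotriene A4 in buffer suggests that no related epoxide could reach the storage vial. Yet the 15,16-epoxytriene of α-linolenic acid apparently persists, in part, through such an incubation and extraction. Methanol slowly attacks C9, yielding equal amounts of two 9-methoxy-16-hydroxy diastereomers although no trapping was intended.

Collect each unknown and examine its trimethylsilyl ether by GC/MS, before and after hydrogenation. A methoxy adduct has a calculated mass of 410 and, once hydrogenated, a predicted C9 fragment at m/z 201. The corresponding values for a 9,16-diol are 468 and 259. Record confirmed adducts as artifacts, and estimate epoxide formation as adducts plus hydrolysis diols.

Next, prepare a fresh, dry extract. Analyze some immediately and store portions in methanol and dry acetonitrile at −80°C under argon. Growth of the pair in methanol alone supports epoxide survival. The immediate analysis also checks acetonitrile storage, which remains an untested precaution. The epoxide has been inferred in only one system, and its half-life is unknown.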